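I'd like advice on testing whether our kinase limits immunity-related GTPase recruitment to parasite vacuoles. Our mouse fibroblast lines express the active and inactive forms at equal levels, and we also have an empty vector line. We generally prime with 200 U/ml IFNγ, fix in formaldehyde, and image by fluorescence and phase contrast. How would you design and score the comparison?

Most people would first worry about unequal kinase expression, but your matched lines take care of that. I'm more concerned about seeking a partial defect in a fully stimulated system, where leftover activity can sustain a normal-looking outcome. Bacterial sensor mutants that have lost much of their enzyme activity can still control a reporter gene perfectly well.

Your priming probably makes more GTPase than a kinase can restrain, and even a sparsely coated vacuole looks positive. You could abandon a real regulator on that basis.

Since both high induction and counting can hide reduced loading, begin with a 24-hour IFNγ titration from 0.1 to 200 U/ml. Compare your three lines at the lowest reliable dose, perhaps 0.3 U/ml, at another below the plateau, and at 200. Find vacuoles in phase contrast, measure their fluorescence at one unsaturated exposure, subtract background, and report the intensity distributions beside the percentages.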